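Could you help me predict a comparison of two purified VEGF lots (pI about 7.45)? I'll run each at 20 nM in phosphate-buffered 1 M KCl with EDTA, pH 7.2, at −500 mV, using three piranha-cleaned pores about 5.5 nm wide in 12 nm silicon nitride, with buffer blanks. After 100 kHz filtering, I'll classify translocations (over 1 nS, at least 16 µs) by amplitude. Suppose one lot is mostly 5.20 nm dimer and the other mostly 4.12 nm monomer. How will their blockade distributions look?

A protein inside a nanopore displaces electrolyte, so blockade depth scales roughly with its volume, and your dimer has twice the monomer's volume. Could collisions at the mouth masquerade as passages? They disturb mainly the access resistance, only about a quarter of the total here, so they tend to be shallow and brief. Your 1 nS and 16 µs thresholds should reject most of them.

Expect the monomer lot to peak at very roughly 2–3 nS and the dimer lot at about twice that, or somewhat more given its tight fit. Each should show a smaller shoulder from its minority species. Absolute positions will vary between pores, but the dimer should consistently block more deeply.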